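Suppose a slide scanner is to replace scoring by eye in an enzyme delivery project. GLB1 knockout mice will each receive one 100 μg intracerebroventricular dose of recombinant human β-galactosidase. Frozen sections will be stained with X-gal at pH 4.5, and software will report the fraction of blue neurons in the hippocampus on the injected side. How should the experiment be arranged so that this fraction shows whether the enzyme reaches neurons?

The usual approach is to harvest within a day, since cerebrospinal fluid is replaced quickly and cultured cells take up enzyme in hours. Its flaw is that a successful infusion can then score near zero. A better schedule follows from how the score is produced.

1. The score is blue neurons divided by all neurons counted. A neuron enters the numerator only if it held enough active enzyme at harvest to make visible product.

2. At 3 and 24 hours, that product appears around vessel-like structures and is missing from hippocampal neurons. At 48 hours, the neurons stain. A scanner images the same deposit that the eye sees, so it inherits this delay.

3. An early zero therefore fits both success and failure. To separate them, the planned harvest must move to 48 hours.

4. That figure comes from images without counts, with neurons recognized by shape and position, and infusions differ between animals. It follows that a pilot is needed, with two or three dosed knockouts at 24 hours and as many at 48. Add a neuronal marker to define the denominator, and stain everything together with wild-type and untreated knockout sections.

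5. The staining pattern then determines the next move. Blank dosed brains beside blue wild-type tissue call for checking the cannula and enzyme. Staining confined to vessels at both times calls first for trying 72 to 96 hours, though the extra wait may not help.

6. A blue cell does not by itself prove lysosomal delivery. For that, begin by blotting knockout brain beside purified precursor, looking for a mature band about 20 kDa smaller. The band is present a day after the last of four 100 μg doses over two weeks. Its detection after one dose is uncertain, and homogenates cannot identify cells.

Harvest the brains for scanning at 48 hours once the pilot confirms that timing, and use 24 hours only if pilot neurons are already blue by then.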